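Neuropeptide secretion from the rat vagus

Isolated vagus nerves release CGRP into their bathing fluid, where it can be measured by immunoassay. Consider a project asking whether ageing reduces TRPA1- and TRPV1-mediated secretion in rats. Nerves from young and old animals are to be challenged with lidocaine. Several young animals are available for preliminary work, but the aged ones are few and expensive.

Choose the challenge by how much of its effect requires the channels. Simply picking a high dose, or the largest signal, can select a response that survives their loss.

Mouse sciatic nerve illustrates the danger. With 10 mM lidocaine, nearly all secretion needs both TRPA1 and TRPV1. With 30 mM, normal nerves give less, while a channel-independent process involving intracellular calcium stores lets deficient nerves catch up.

Those concentrations are not established for rat vagus, so calibrate in the young animals first. Test 10 mM and neighbouring concentrations on separate nerves, with and without blockers of both channels. Expose each nerve once for five minutes and subtract the preceding five-minute baseline. Then calculate the blockable share as 1 − (blocked release ÷ unblocked release). Check calcium-free buffer too, since secretion that persists there suggests something other than calcium entry.

Take forward a concentration giving a clear response that is almost entirely blockable, and use all the aged tissue there. Similar responses at an unvalidated high dose would not show that ageing spares the channels.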